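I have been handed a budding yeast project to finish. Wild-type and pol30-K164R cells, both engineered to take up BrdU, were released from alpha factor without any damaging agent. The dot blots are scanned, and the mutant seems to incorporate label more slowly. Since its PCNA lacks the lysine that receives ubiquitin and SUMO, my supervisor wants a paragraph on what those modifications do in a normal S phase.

So far I can only write that the allele impairs replication. In fission yeast, K164R behaves as partly defective PCNA: rad18Δ does not reproduce its slow bulk replication, and neither rad18Δ nor pli1Δ reproduces its reduced DNA-bound Polε. Losing ubiquitylation there is subtler, giving lagging late regions, less loaded PCNA and more single-stranded gaps.

Results vary between labs, and SUMO dominates in my organism, so I must check. I'll delete the ubiquitin ligase Rad18 and SUMO ligase Siz1 separately, with and without K164R. I'll credit a modification only where its ligase deletion shares the allele's phenotype and the double is no worse.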